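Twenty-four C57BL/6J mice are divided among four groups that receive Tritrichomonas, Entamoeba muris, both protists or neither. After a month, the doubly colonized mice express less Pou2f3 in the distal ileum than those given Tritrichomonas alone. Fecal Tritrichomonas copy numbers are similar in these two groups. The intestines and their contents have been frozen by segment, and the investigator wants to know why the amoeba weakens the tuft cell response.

Let C be Tritrichomonas copies per gram of cecal contents. Pellets contain only what is shed, so write fecal copies as F = sC, where s describes shedding and need not match between groups. If C halves while s doubles, F stays constant. Equal F therefore cannot establish equal C.

Now approximate log tuft expression as T = a + b log C + gG + hS, where G marks co-infection and S marks sex. Substitution gives T = a + b log F − b log s + gG + hS. Since s is unmeasured, any group difference in it enters the estimate of g and can masquerade as suppression.

The remedy is to measure C. Extract about 150 mg of cecal contents per mouse, quantify ribosomal DNA against an amplicon dilution series, and fit the first model to the Tritrichomonas-colonized animals. Ileal qPCR is too unreliable to stand in for C, and cecal succinate follows it too weakly.

A positive b with g near zero supports a burden explanation, whereas a gap at overlapping burdens suggests something additional. The supporting evidence is narrow and correlational, so plot T against both C and F yourself.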